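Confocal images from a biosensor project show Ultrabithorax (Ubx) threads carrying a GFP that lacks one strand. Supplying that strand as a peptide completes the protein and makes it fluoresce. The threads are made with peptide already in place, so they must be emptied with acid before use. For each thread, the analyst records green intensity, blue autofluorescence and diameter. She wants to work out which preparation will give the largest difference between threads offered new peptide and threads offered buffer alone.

The preparation follows from what makes a thread glow.

**Step 1. Account for material.** Green intensity G depends on how much protein is imaged. Using diameter d and blue dityrosine intensity B, calculate F = G/(d × B), then divide by the untreated threads' value.

**Step 2. Separate the contributions.** After stripping, a sensor may remain fluorescent, be empty and accessible, or be dark and unavailable. Call the first two contributions b and a. Buffer alone gives b, while saturating peptide gives roughly b + a. We therefore maximize R = (b + a)/b = 1 + a/b.

**Step 3. Find what reduces a.** Low salt seems sensible, since repulsion in acid should expel peptide. On neutralization, however, negative residues around the vacant pocket apparently bind positive Ubx. Blocked sensors add nothing to a, so R approaches 1 however dark the threads become.

**Step 4. Weaken the attraction.** Salt screens charges, and it must be present during both stripping and refolding. Even 0.5 M NaCl is insufficient.

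**Step 5. Find the upper limit.** At 1.5 M, b becomes large, perhaps because old peptide is trapped. The useful window is thus 1.0–1.25 M.

**Step 6. Apply it.** Strip with 100 mM glycine-HCl, pH 2.0, and wash three times with 100 mM sodium phosphate, pH 8.0, including 1.25 M NaCl in both. Leave threads overnight at 25°C in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0, with or without 120 µM peptide.

**Step 7. Check the optimum.** The window comes from sparse evidence on one sensor, and blocking is an inference. Measure R from 0.5 to 1.5 M NaCl in 0.25 M steps and take the maximum. Two dark groups call for more salt. Two bright groups call for less salt, thinner threads or a smaller sensor fraction.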